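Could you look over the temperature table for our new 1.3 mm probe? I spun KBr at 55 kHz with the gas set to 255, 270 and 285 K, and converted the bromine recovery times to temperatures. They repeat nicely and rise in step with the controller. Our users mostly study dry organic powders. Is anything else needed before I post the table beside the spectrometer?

Yes, it needs two more thermometers. Following the controller proves nothing, because the sample's offset can change with the setting. Around 300 K, T1 moves only about 0.5% per kelvin. It can disagree with the KBr shift by roughly 10 K and exaggerate a span by half. Experience varies among laboratories, so find out how your probe behaves.

1. Repeat all three settings at 55 kHz with your users' gas flows, recording both ⁷⁹Br T1 and peak position.
2. Correct the positions for field drift and apply T = T_ref − (δ − δ_ref)/0.025, using kelvin and ppm. Take the reference at a known temperature under slow spinning.
3. Run neat methanol in a sealed rotor under identical conditions. Its hydroxyl–methyl separation Δ gives T = 409.0 − 36.54Δ − 21.85Δ², valid from about 180 to 330 K.
4. Compare absolute readings and spans separately. Post the methanol scale if either KBr span matches within 1–2 K, without averaging in an outlier. If no pair agrees, post all three.

List the discrepancies, and warn users that the table excludes radiofrequency heating of their own samples.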